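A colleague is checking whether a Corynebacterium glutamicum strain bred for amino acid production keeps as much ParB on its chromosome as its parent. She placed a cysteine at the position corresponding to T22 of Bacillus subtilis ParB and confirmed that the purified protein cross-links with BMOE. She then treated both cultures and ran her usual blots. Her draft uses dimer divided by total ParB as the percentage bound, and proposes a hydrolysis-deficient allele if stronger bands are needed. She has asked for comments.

The column labeled as percentage bound should be relabeled as cross-linked fraction, because it reflects gate conformation. In B. subtilis, normal ParB is strongly enriched around parS yet yields almost no T22C dimer, apparently because much of it is open. A faint band therefore cannot establish poor binding. The proposed mutant is no remedy, since B. subtilis E78Q closes largely without parS and overstates loading.

Whether the C. glutamicum protein behaves likewise needs testing. She can compare cells with and without parS, including a C-terminal cysteine reporter to confirm that BMOE reacts in this organism.

For her actual question, she should keep hydrolysis intact and perform ChIP-qPCR with anti-ParB serum. She should determine recovery over input at each parS site, its flanks and a distant locus, taking a strain without parS as the baseline. To compare totals, she should integrate background-subtracted ChIP-seq signal over the full enriched regions, ideally with a spike-in, and report occupancy relative to the parent. The fraction of fluorescent ParB in foci would provide an independent check.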